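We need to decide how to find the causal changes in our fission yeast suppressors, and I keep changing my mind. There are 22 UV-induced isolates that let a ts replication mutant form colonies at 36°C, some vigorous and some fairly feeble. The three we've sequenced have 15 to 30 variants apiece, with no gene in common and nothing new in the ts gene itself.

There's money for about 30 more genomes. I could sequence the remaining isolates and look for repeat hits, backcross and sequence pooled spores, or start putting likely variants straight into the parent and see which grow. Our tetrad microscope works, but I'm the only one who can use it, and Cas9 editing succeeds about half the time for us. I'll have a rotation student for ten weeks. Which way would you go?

I'd backcross and sequence pooled spores, saving Cas9 for confirmation. With 15 to 30 variants each, editing blindly is slow, whereas one pool both finds the variants and shows which follow suppression.

1. In weeks 1 to 3, cross the best 12 or so, including the three sequenced isolates if they score cleanly, to the ts parent of opposite mating type. The student can use random spores, germinated at 25°C and replica plated to 36°C. About half should grow if one locus is responsible. Save your tetrads for odd ratios.
2. In weeks 4 to 6, pool 30 to 50 suppressed segregants per cross and sequence at about 50-fold coverage, along with both parents. Causal variants should approach 100%, with unlinked ones near 50%, so you can skip negative pools.
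3. In weeks 7 to 10, rebuild the best four to six candidates, keeping two independent edits each. Spot them beside the parent and original isolate at 36°C and in small steps down to where the parent starts to grow, since a real suppressor may need help from other variants at 36°C. If one still fails, revert it in the isolate before rejecting it.

That uses about 14 genomes, leaving enough to sequence the ten remaining isolates directly and look for repeat genes or pathways. No overlap among three isolates tells you little. Sequencing everything first is better if the strains mate poorly or your sequencing turnaround would swallow the rotation.

Before the student arrives, Sanger sequence the ts gene in the other 19 to catch intragenic revertants, and get the mating partner ready.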